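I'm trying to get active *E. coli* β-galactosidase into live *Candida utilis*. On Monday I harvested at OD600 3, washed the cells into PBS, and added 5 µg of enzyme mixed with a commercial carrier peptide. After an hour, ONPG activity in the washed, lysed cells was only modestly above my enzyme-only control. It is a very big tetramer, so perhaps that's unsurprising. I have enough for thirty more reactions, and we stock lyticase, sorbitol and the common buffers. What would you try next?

Leave the lyticase in the freezer. With Xfect as the carrier, intact *C. utilis* acquires about as much of this enzyme as spheroplasts do, so digestion would cost time and weaken your cells. Buffer is your strongest lever, and your culture was also too dense. Correcting both should give roughly two to three times the usual PBS signal.

1. Dilute into YPD, regrow, and collect before OD600 reaches 1.
2. Wash into 10 mM MES, pH 6.0, with no added salt, at about 4 × 10⁷ cells per mL.
3. Let your 5 µg of enzyme stand with Xfect for 30 minutes at room temperature.
4. Combine with cells for 60 minutes at 30°C, then rinse with PBS.
5. Remove adhering enzyme with 1% trypsin in PBS for five minutes at 37°C. Wash, lyse and assay.

Strain coverage is thin, so use your spare reactions to test both buffers at early and mid-log phase. Keep the enzyme-only control, and measure free enzyme in each buffer so that faster catalysis isn't mistaken for better delivery.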